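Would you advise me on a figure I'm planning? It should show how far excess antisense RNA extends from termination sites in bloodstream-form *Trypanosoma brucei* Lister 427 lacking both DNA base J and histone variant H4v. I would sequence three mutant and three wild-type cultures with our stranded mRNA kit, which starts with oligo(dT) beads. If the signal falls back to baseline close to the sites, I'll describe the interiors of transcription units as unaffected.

The oligo(dT) beads are what catch my eye, because they will shape the distance you measure. In bloodstream-form Lister 427, this double mutant shows local antisense peaks after poly(A) selection but broad increases after rRNA depletion. With your kit alone, you could call the interiors unaffected while missing a rise across them. Depletion alone would sacrifice the peak pattern.

Treat each of your six RNA samples with DNase and use it for both a stranded poly(A) library and a stranded depleted library. Include the J-null and H4v-null single mutants as positive controls if you have them.

Tally reads opposing each unit's direction in 5 kb windows spaced 1 kb apart, and scale them per million mapped reads. Divide mutant by wild type strictly within a preparation, since wild-type antisense in these cells reads one to two orders of magnitude higher after depletion.

Give the figure two panels aligned on the same unit boundaries, and report peak width and the change across unit interiors as separate measurements.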